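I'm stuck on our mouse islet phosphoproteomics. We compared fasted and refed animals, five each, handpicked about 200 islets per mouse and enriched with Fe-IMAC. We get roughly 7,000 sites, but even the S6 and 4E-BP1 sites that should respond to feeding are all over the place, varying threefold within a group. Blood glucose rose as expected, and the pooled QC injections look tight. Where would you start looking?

I'd start with islet isolation. mTORC1 signaling changes within minutes, so digestion and handpicking can overwrite the feeding response.

1. Picking time and medium are the likeliest culprits. Plot those sites against time to lysis and processing order. Then alternate groups, standardize timing, pick in ice-cold, serum-free buffer with phosphatase inhibitors and lyse in hot detergent.

2. Enrichment may vary at this low input, which pooled injections won't reveal. Equalize peptide amounts and enrich three aliquots of one digest separately.

3. Food intake may differ. Fix the refeeding interval and check plasma insulin.

The quickest discriminator is phospho-S6 Ser240/244 and insulin staining in rapidly fixed pancreas. Clean group separation implicates your preparation. If colder isolation doesn't help, use sections for feeding responses and rested, nutrient-stimulated islets for phosphoproteomics.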